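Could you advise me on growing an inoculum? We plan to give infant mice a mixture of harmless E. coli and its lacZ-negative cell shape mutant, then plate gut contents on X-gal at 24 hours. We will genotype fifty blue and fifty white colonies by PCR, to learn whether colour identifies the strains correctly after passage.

You are choosing the conditions that cells experience just before a challenge, and their effects can linger. Shape mutants may look normal after overnight growth and then compete far better than they would from exponential cultures. Anyone judging the gene's importance should therefore test both phases.

Your mutant may well behave that way, but this would change how many colonies of each colour appear. You are picking a fixed number of each and asking whether colour agrees with genotype, which doesn't depend on their abundance.

Ordinary overnight cultures will do. Mix them about equally, dose as usual, and plate dilutions that give well separated colonies. Then report the agreement with PCR for each colour.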